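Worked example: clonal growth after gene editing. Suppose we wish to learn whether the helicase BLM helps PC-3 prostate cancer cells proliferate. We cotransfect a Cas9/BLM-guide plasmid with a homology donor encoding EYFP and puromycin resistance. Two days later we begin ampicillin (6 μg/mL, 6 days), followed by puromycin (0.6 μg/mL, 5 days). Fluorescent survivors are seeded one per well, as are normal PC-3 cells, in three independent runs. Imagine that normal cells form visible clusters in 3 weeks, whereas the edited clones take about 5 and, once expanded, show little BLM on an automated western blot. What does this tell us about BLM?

I'll first put a size on the delay. If a visible cluster holds roughly 1,000 cells, it needs about ten doublings. Three weeks implies about two days per doubling, and five weeks about three and a half. The edited cells either grow about 40% more slowly or stall for two weeks.

Could transfection and selection cause that, given that the normal cells experienced neither? Transfection occurred at least 13 days before seeding, and its acute stress usually fades within a few days. Ampicillin targets bacterial cell walls, so at this dose it neither selects nor harms PC-3 cells, and those six days simply allow recovery and plasmid dilution. Puromycin does the selecting, at a modest dose in cells expressing resistance. I might expect lower cloning efficiency or a lag of a day or two, but that falls well short of fourteen days.

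I also wonder about clonal variation or off-target cutting. Chance selection of slow clones is unlikely to recur across three independent runs. A shared guide could repeat an off-target effect, but the blot confirms loss of the intended protein, and BLM's role in handling stalled replication forks readily explains slower growth.

I therefore read this as good evidence that BLM supports clonal proliferation of PC-3 cells, although they can still grow with very little of it. The timing does not distinguish slower cycling from increased cell death, and the blot does not prove a complete knockout. Restoring BLM, or using a second guide alongside a similarly selected control, would confirm the attribution.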